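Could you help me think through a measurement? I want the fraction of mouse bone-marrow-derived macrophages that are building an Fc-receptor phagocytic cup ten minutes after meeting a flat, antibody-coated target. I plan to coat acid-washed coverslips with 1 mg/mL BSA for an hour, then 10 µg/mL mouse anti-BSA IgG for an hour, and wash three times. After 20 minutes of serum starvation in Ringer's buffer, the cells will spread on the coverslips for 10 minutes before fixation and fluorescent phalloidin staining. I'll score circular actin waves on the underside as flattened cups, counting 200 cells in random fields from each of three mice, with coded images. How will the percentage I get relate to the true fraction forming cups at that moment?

My first question is whether landing on a coverslip could produce these waves without any Fc-receptor signal. Macrophages can make spontaneous ventral waves and podosome rosettes, but to distort the count, these would have to appear in a sizeable share of cells within ten minutes. Albumin-coated glass in serum-free buffer offers little adhesive stimulus, whereas immobilised IgG strongly drives spreading with an expanding actin ring. I'd expect a small background, which a BSA-only coverslip would readily confirm.

I also wonder about timing and which cells get counted. Cells settle at slightly different times, a very early cup may not yet look circular, and unattached cells wash away. With a small settling volume and gentle fixation, I'd expect these effects to be modest, though the denominator is attached cells. That the glass can never be engulfed doesn't trouble me, because the question concerns building a cup and doesn't depend on sealing it.

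So I'd take your percentage as a reasonable, direct estimate of the fraction of attached macrophages building a flattened Fc-receptor cup at ten minutes, with no large bias expected in either direction. I'd go ahead as planned and report it as a snapshot at that time.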